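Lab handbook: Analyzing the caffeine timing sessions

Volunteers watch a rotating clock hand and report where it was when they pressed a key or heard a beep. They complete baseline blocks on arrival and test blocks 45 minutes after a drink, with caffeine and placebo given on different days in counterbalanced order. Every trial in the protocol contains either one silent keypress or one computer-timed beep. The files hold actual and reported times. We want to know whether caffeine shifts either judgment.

When a trial contains both an action and its outcome, people occasionally report the wrong one. Each mean then moves inward by roughly the error rate times the delay, imitating perceptual binding. Such data need a trial-level comparison of false-report, null and causal-inference models. Our trials contain just one event, so there is no second time to report by mistake, and ordinary baseline subtraction is appropriate.

1. Subtract actual from reported time, wrapping around the dial, so that reports crossing twelve o'clock do not become huge errors.
2. Average these errors by person, day, phase and event type, because presses and beeps carry different biases.
3. Subtract each baseline mean from the matching test mean to remove that day's starting bias.
4. Subtract each person's placebo change from their caffeine change, since practice and fatigue affect both visits.
5. Report the mean difference, confidence interval and paired t test for each event type, because volunteers serve as their own controls. Describe any effect as a change in reported timing.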